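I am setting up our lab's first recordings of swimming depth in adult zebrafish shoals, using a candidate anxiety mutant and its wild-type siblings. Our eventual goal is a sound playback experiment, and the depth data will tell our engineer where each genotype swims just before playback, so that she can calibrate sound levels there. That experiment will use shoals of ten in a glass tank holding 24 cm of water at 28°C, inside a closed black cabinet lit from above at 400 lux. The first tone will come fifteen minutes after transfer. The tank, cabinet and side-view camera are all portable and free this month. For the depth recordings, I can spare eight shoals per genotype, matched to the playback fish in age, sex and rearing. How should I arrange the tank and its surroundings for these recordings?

Swimming depth is not a fixed property of a genotype. It reflects a balance between diving after a disturbance and exploring as the fish habituate, and an anxiety mutant may differ in either. The useful measurement is therefore where each genotype swims under the conditions preceding the first tone.

A conventional arrangement, with the tank on an open bench against a bright backlight, would make tracking easier. However, light direction, background and visible movement all influence depth, and could affect the genotypes unequally. Both might crowd the bottom in a threatening setting yet separate in a calmer one, so no simple correction would carry the results over. Since the actual apparatus is free, there is no reason to accept that risk.

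The black cabinet might give poor contrast, but 400 lux should be adequate for a side-view camera, and a depth distribution requires only positions, without individual identities. The cabinet might also reduce the difference between genotypes, but that would be the correct result for the engineer, since the same would happen before playback.

Testing fish singly would provide more replicates, but isolation changes their behavior. Likewise, recording only the first few minutes would capture a dive that may have faded by minute fifteen, while lengthy acclimation would overshoot it. Prior exposure of the playback fish is no concern, because separate, matched shoals are available.

The recordings should therefore reproduce the playback arrangement, using the same glass tank with 24 cm of water at 28°C, inside the closed black cabinet, lit from above at 400 lux. Each shoal of ten should be transferred as it would be for playback and filmed once, with genotypes alternated. The engineer should receive the depth distribution from roughly minutes fourteen to fifteen, with the shoal as the replicate.

Two precautions are worthwhile. The rig should stand where playback will take place, with the speaker or a matching dummy installed and silent, because background vibration and unfamiliar objects could shift depth. The water should also be replaced between shoals in both experiments, since chemical cues could accumulate.

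These recordings are very likely to represent pre-tone depth well, although whether the mutant will still swim deeper by then remains uncertain.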